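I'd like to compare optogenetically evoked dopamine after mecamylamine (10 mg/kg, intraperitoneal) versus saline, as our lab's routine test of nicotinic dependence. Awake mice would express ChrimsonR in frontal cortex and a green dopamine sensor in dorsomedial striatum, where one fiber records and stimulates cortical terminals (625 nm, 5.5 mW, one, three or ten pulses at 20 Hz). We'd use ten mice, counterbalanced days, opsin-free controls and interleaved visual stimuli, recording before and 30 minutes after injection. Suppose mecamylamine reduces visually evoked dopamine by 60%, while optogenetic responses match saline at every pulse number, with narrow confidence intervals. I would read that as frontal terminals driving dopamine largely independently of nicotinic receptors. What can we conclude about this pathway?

Let's see what could leave that response unchanged. Noise won't explain it with narrow intervals, and counterbalancing handles order. Mice can see 625 nm light, so the stimulus might evoke dopamine visually, but your opsin-free controls would reveal that, along with optical artifacts. And the 60% fall in the visual response says the drug was active.

But where was it active? A visual response passes through the retina and midbrain circuits, including dopamine cell bodies, and nicotinic receptors operate at several of those stages. Systemic mecamylamine could reduce it at any of them. So that control doesn't tell us how completely you've blocked the receptors on dopamine axons under the fiber.

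I'd expect this dose to reach the striatum, so the question is whether a partial block would have to show up. Cortical terminals can recruit cholinergic interneurons together, and the resulting acetylcholine pulse can trigger spikes in dopamine axons. That's a threshold process. If synchronous optogenetic stimulation supplies much more nicotinic current than the axons need, you could lose many receptors and still get nearly the same release, while a weaker sensory response falls substantially. Mecamylamine's block also depends on channel opening and voltage, so dose alone doesn't establish its depth during those brief events.

Does the pulse series rescue the argument? If responses grow with pulse number, that argues against sensor saturation at the low end. But every pulse is 5.5 mW, so even one might recruit a volley well above threshold. You've varied the number of volleys without testing a weaker one.

Your interpretation could still be right, since glutamate might act through another local route, or antidromic spikes might recruit cortical projections to the midbrain. But those routes and an incompletely blocked nicotinic relay can all produce your result.

So I'd conclude only that the response resists this systemic dose at this stimulation strength, with nicotinic dependence unresolved. Before making the test routine, I'd infuse an antagonist such as dihydro-β-erythroidine at the recording site and compare it with vehicle across light powers down to near threshold. If the response survives, I'd call it independent only once that same infusion is shown to block dopamine evoked by directly stimulating cholinergic interneurons.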